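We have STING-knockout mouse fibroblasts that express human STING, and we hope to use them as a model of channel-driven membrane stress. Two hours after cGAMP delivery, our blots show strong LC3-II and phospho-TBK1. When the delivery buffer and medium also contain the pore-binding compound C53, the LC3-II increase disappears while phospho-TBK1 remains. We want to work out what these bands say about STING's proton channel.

Withhold C53 until STING reaches the Golgi. This follows from how each band arises.

Lipidation occurs mostly on post-Golgi vesicles, so it requires transport and, by hypothesis, proton flux. C53 given with cGAMP can strand STING in pre-Golgi puncta, which would remove LC3-II whether or not flux matters. Those puncta still activate TBK1. Both explanations therefore predict your blot, and separating them requires sparing transport.

Stain STING and GM130 at 0, 30, 60, 90 and 120 minutes. For each cell, calculate:

Golgi fraction = Golgi-overlapping STING intensity / total STING intensity.

Stimulate fresh cells and add C53 when that fraction peaks, before LC3 puncta form. Leave it on and lyse at two hours, alongside agonist-only, C53-only and simultaneous controls. Much later addition fails because established lipidation is not reversed.

If LC3-II stays low while confocal imaging shows STING entering and leaving the Golgi, you have pharmacological support for channel dependence. Reports of trapping vary between labs, so image the simultaneous control in this mouse background. Do not extend the conclusion to mouse STING.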